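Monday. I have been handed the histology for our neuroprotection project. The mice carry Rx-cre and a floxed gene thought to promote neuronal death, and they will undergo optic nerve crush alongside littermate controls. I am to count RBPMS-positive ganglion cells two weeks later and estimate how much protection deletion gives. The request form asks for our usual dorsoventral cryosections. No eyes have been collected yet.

I first need to know which cells will actually lack the gene. Rx-cre can be complete nasally and mosaic elsewhere. Unrecombined neurons should die as control neurons do, so the requested plane could understate protection. If only half have recombined, I should expect about half the cell-autonomous benefit.

That makes collection the critical day. I will mark the top of each eye in place and label tubes left or right. I also want uninjured, oriented wholemounts stained for the target beforehand, because the nasal pattern is thinly documented and ours might differ. Picking regions by good survival would be circular.

Assuming the map agrees, I will cut nasotemporally through the disc and make nasal survival the headline result, against controls matched for region and eccentricity. Temporal survival gets reported separately.

Can I check individual survivors too? Yes, if adult ganglion cells normally express the target, including after injury. Co-staining will then identify escapers, and real protection should enrich target-negative cells in mosaic areas. I will get the form changed today.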